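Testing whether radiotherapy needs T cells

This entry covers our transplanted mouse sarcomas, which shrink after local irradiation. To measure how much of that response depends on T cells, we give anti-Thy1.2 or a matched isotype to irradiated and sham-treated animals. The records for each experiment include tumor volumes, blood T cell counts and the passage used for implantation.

1. Check the implanted passage for Thy1.2 first. Nonlymphoid tumors can express it, and direct antibody attack could hide lost immune control despite complete T cell removal. Stain with the depleting clone, including viability dye, Fc block, isotype and positive control splenocytes.
2. Repeat on untreated tumors, because expression can change after implantation. Exclude host lymphocytes and stroma, which can also stain.
3. Examine the sham groups. Slower growth with antibody signals an effect that does not require radiation.
4. Redesign for positive lines. Use T cell-deficient hosts, allowing for their altered immunity, or delete tumor Thy1 and verify preserved growth and radiation response without a direct antibody effect. Earlier dosing is unreliable because antibody persists.
5. Deplete normally for negative lines. Benefit equals sham minus irradiated mean log volume, and its decrease from isotype to depletion estimates the T cell contribution. Depleted sham tumors must remain well above detection.
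6. If benefit persists or grows and direct attack remains possible, log the contribution as undetermined, since opposing effects may have canceled.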